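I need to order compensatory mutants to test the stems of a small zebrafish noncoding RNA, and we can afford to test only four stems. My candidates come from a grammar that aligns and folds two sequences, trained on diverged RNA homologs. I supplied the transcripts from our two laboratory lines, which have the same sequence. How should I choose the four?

Refold before choosing, because some candidates may be spurious. Your grammar may treat conservation as evidence of pairing, and identical transcripts are conserved even in their loops. Compared with single-sequence folding, expect no more true pairs, while the percentage of predicted pairs that are correct falls by up to about ten points. Pick stems from a run with a homolog of about 55–80% identity or, failing that, from the single-sequence grammar. Evidence for this penalty is limited, so check by folding known structures alone and against themselves, counting correct and false pairs.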